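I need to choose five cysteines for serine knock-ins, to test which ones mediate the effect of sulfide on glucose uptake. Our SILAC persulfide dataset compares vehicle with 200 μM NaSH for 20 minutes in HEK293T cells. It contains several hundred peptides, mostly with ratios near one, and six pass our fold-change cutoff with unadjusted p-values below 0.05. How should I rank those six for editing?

Your six hits sit in a flat distribution after just 20 minutes of NaSH, so they may be noise. A pulse like that can leave nearly all sites unchanged where polysulfide or prolonged GYY4137 treatment increases most.

Before editing, correct for multiple testing and pilot several NaSH durations against vehicle, with Na₂S₄ (200 μM, 30 minutes) confirming that you can detect increases. Rank only reproducible NaSH responders.

Your cells may yet respond, as outcomes differ among laboratories. Sulfide salts can elevate overall persulfidation in other cells across 1 to 24 hours, though nobody has established why.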